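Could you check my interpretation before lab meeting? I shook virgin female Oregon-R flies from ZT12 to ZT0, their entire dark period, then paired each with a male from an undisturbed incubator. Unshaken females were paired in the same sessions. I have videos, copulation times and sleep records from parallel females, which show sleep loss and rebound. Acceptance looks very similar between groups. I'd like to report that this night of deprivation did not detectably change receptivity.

A hasty write-up would turn similar-looking groups into proof of no effect, so put an interval on the difference. Otherwise, your reading is sound.

An overnight null can mislead when males are deprived and their courtship is the outcome. Their courtship holds up after ZT12-ZT0 but declines with a later or longer window, and that decline then needs a control with equal shaking packed into fewer hours. You shook the females, and your males slept normally. The male pattern does not carry over to receptivity, which is not known to decline even with somewhat longer deprivation. You also have no deficit to apportion between sleep loss and mechanical stress. Go ahead with the ordinary comparison.

1. Score the videos blind to treatment, using the same observation period for every pair. Count each female once.

2. Confirm that males courted both groups similarly, so that females had comparable opportunities to accept.

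3. Calculate the proportion mating in each group. Report the difference with a 95% confidence interval, and use Fisher's exact test. If you ran several sessions, use logistic regression with session included.

4. Plot time to copulation as Kaplan-Meier curves and compare them with a log-rank test. Keep pairs that never mated, censoring them at the end of observation, because dropping them could hide the least receptive females.

5. Present sleep loss and rebound from the parallel females, each relative to the same baseline hours. These document that the treatment worked.

6. Look at how large a decline your interval still allows. If it includes one that would matter biologically, describe the estimate as imprecise.

If the analysis agrees with your impression, report that shaking from ZT12 to ZT0 produced no detectable change in female receptivity under your conditions. That statement needs no additional shaking schedules.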